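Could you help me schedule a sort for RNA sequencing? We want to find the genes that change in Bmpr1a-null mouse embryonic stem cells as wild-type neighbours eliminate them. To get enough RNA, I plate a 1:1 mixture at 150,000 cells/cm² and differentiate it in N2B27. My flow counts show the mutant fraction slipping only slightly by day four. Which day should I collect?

Establish elimination before sequencing, or you may profile protected cells. Killing requires extracellular proline, which represses the stress response sustaining the mutants, and crowded wells probably run out of it. Reseed near 20,000 total cells/cm², replace medium containing about 0.2 mM proline daily, and pool wells for RNA. Results vary between labs, so also try half and double that density. Choose the condition where mutant expansion falls furthest below that of healthy monocultures at equal total density, then sort on day three, as competition begins.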